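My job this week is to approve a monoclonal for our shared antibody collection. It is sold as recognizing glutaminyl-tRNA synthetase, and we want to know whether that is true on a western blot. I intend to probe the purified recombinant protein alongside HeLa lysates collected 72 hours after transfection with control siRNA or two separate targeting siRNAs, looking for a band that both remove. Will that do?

Cells depleted of a synthetase for days can make far less protein than their stress blots suggest. With this enzyme in U2OS cells, synthesis falls by about 70% behind normal phospho-eIF2α and REDD1, and HeLa could conceivably do the same. That would call for pulse labeling if I were separating a phenotype from translation. But I am only identifying a band. Binding to pure protein, together with disappearance under two siRNAs, answers that whatever the global synthesis rate. I'll run the blot as intended and approve the antibody if it passes both checks.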